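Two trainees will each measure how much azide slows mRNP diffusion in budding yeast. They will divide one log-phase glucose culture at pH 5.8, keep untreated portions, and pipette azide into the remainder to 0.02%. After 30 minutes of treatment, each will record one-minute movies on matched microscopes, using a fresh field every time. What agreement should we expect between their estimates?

Light damage accumulating over successive movies is the obvious concern, but no field is filmed twice.

I also considered that separate operators are relying on equal doses acting equally. That can fail when cells have different recent histories, whose effects persist into treatment. Here, a sugar-free wash beforehand would reduce the slowing from around 60% to around 30%, possibly by lessening cytosolic acidification.

Such a gap requires different preparations, however, and both trainees dose the same growing culture directly. Expect agreement within ordinary measurement scatter, with substantial slowing whose exact size depends on the mRNP. Proceed as written, and have each report one minus the ratio of treated to untreated diffusion coefficients.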